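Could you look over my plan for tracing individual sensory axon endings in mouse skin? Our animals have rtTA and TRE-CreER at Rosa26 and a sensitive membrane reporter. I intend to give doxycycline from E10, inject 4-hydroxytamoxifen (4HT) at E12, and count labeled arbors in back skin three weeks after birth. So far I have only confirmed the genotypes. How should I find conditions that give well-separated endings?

Compare doxycycline start dates before optimizing anything else. A Tet promoter left unused in the early embryo can become uninducible, probably by epigenetic silencing. For retinal labeling with these alleles, doxycycline needs to begin at E2–E4, and starts after about E5 give little or nothing. That window is not established for sensory neurons, so test it in your tissue.

1. Assign plugged females to begin doxycycline at either E3 or E10. Try 1 mg/mL in drinking water through E13.
2. Give both groups the same single intraperitoneal 4HT dose at E12.
3. Add doxycycline-only litters to measure background, and litters given doxycycline from conception plus 4HT as positive controls.
4. Count separable arbors across several litters per group.

If only the early start works, adopt it and then titrate 4HT for your reporter. Raising 4HT on the late schedule would not help, because the drug needs CreER protein to act on. If both starts work, choose whichever gives more traceable endings with little background.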